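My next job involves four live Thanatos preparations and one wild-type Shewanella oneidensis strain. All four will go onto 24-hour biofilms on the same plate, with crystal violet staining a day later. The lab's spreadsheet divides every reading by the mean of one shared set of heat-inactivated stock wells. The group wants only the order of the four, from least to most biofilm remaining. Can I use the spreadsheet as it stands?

I should keep the spreadsheet and rank the preparations against the shared heated wells.

That baseline can cause trouble when the question is how much a preparation changes biofilm. Heated stock may add biomass of its own, making removal look larger and stimulation smaller. Labs have had mixed results on this, so for an effect size I would check our stock as a separate treatment and divide by wells given the same volume of plain medium.

Here, though, the group wants an order, and all four treatments share one strain, one time point and one denominator. Dividing four values by the same positive number cannot rearrange them. Whatever the heated stock does, and for whatever reason, the preparation leaving the least stain will have the lowest ratio.

So the work goes as usual. I will seed each well with 200 µL of culture at an OD600 of 0.15, reserve some cell-free wells as blanks, and leave the plate standing for 24 hours. Then I will add 10 µL of each live preparation to its replicate wells, and 10 µL of heated stock, confirmed to form no plaques, to the shared reference wells. After another 24 hours I will wash, stain, rinse, dissolve the dye and read the absorbance, handling all wells alike.

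Next I will subtract the blank, average the replicates and divide each live mean by the heated mean from that plate. I will do three independent experiments and rank within each, which will show whether close neighbors swap places. The column will be labeled as biomass relative to heated stock, since that is what it holds.

I will sort that column from lowest to highest and send the group the order.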